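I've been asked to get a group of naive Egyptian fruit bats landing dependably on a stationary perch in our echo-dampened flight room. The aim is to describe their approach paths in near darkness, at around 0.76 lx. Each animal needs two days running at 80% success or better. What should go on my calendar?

My instinct is to use the final lighting throughout, since these are night animals with sonar. But naive bats don't reach 80% that way, even given a hundred or so attempts. Those taught in the light get there and soon recover it after dimming.

So I need 28 lx until each passes. I can't assume switching right then would work, so I'll add about 90 more lit flights. Then comes retraining to the same standard at 0.76 lx, with the perch untouched. I'm booking the lit sessions first.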